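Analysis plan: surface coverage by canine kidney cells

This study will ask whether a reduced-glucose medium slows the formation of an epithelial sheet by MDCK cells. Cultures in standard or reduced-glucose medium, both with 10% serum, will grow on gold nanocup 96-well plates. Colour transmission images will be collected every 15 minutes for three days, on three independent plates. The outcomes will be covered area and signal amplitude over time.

Surface and density will be fixed before the media are compared. The sensor detects only nearby material, so poor adhesion to bare gold could be misread as slow growth.

Our starting choice is 100 µg/mL polyethyleneimine (PEI) and 20,000 cells per well. In Caco-2 work, this coat tends to improve attachment and signal over bare gold, poly-L-lysine and collagen IV, while 10,000 cells give patchy readings. Experience across laboratories is inconsistent, and MDCK may differ. A pilot will therefore compare all four surfaces, PEI from 0 to 1,000 µg/mL, and densities around 20,000. If PEI performs best, we will adopt the lowest concentration giving saturated signal, consistent replicates and healthy cells.

Sample and blank wells will receive 50 µL for two hours at 37°C, followed by two sterile water washes. Each medium will have its own cell-free baseline, recorded after coating.

We will subtract mean cell-free background from every pixel in the most sucrose-responsive channel, then compare curves within plates. Uncoated wells will test for masked treatment effects, and crystal violet will verify final coverage.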